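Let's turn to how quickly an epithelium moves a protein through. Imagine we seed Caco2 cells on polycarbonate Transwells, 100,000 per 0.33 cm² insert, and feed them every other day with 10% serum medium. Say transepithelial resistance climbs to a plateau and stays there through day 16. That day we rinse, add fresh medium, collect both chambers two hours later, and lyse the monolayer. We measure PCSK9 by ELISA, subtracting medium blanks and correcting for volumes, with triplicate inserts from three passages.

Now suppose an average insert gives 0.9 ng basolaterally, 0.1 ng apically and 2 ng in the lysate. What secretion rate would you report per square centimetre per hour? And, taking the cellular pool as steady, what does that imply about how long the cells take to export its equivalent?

I count 1.0 ng released in two hours, against 2 ng in the cells. Before calling that secretion, I wonder whether dying cells could have supplied it. They would have to spill about a third of the total 3 ng within two hours, since the rinse removed earlier accumulation. That is hard to reconcile with a monolayer holding its resistance. Dead cells are also mostly shed apically, whereas 90% of this protein is basolateral. Even if a few percent of cells lysed, I would get only roughly 0.05 to 0.1 ng.

Next I ask what differs between the things being compared. Any signal from serum is shared by the samples and medium blanks, so it should subtract out. The lysate, however, is in a different buffer and contains some precursor PCSK9, so its ELISA response need not match that of the medium. That error would not cancel in the ratio, although it would leave the secretion rate untouched. An illustrative 20% error would move the export time by about an hour, and it would take a severalfold error to change the timescale. I see no reason to expect that with a compatible, diluted lysate.

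I would report 1.0 ng divided by 0.33 cm² and two hours, or about 1.5 ng/cm²/h, as net secretion. About 1.36 ng/cm²/h is basolateral and 0.15 is apical. At 0.5 ng per hour per insert, the cells export the equivalent of their 2 ng pool in about four hours, or a quarter of it each hour. That is a turnover time for the pool as a whole, and individual molecules may pass through faster or slower.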